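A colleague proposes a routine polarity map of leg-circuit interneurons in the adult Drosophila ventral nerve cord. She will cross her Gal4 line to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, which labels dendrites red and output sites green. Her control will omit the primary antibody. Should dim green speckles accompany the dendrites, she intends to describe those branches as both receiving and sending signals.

Green staining need not mark the targeted cell's outputs. In the adult subesophageal zone, this stock produces it with different taste projection neuron drivers, whether their dendrites or terminals are present. Should the nerve cord behave likewise, her speckles could mislead, and omitting antibody does not test for unwanted GFP.

She should process several cords without Gal4, matching reporter copies and settings. For speckles clearly exceeding those controls, she should first try third-color membrane labeling, then a separately controlled release-site marker, and claim output only on branches where both agree.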